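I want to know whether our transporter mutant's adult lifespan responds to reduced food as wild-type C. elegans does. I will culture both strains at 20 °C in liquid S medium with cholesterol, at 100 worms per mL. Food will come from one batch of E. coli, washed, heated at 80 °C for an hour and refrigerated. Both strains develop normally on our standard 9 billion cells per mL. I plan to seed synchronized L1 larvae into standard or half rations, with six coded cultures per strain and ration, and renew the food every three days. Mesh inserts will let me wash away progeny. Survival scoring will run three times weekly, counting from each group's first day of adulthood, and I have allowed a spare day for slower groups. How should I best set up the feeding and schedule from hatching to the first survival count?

At 100 worms per mL, the half ration provides 45 million cells per worm between renewals, or 15 million a day. Even allowing an adult a few million daily, the cultures should not run empty, provided I keep washing out progeny. Heated bacteria cannot regrow and erase the difference between rations, and one batch keeps their quality comparable.

Having food left over does not guarantee that a larva is nourished quickly enough, however. Worms in liquid take in what their pumping brings them, and heat-killed E. coli is a poorer diet than live cells. I know that 9 billion per mL supports normal development, but not by what margin. At half that density, wild type might grow almost normally while a transporter mutant, possibly less able to absorb or distribute nutrients, lags by days or arrests. Nothing I have measured says that one spare day would cover it.

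What would that do to my comparison? Counting from each group's first adult day would align the clocks, but the adults would still differ in size, reserves and developmental history. If some larvae never matured, I would also be scoring a selected subset. A strain difference in larval nutrition could then look like an altered adult response to food. Since my question concerns adults, I gain nothing by accepting that ambiguity.

The generous supply also leaves open the opposite possibility, that half rations barely restrict an adult. Unchanged survival in both strains would then say nothing about the mutant, so the comparison depends on wild type responding.

I will raise all synchronized L1s on the standard ration, renewing at three days if needed. On each strain's first day of adulthood, I will wash and randomly divide its worms into six coded cultures per ration, take the starting count, and begin the three-day renewals and thrice-weekly scoring. I am confident this removes the larval complication, but less sure that halving is enough, so I will interpret the mutant only if wild-type lifespan shifts.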